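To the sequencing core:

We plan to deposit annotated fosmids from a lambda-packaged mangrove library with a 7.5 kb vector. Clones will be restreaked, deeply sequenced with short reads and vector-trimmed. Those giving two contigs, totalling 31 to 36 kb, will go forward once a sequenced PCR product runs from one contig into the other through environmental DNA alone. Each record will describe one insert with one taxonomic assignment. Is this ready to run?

Reply: Your records treat each clone as a single fragment, so I checked whether several could be passing as one. Unresolved joining lowers the count of units and inflates what each seems to contain. In fosmids, two inserts can share a circle with two backbones, which assembly collapses and trimming hides. Genes from different organisms then appear linked, and your lengths would leave room for that.

However, that arrangement requires vector between the contigs at both boundaries. Every clone you deposit will have a sequenced connection with no vector in it, which establishes the ordinary interpretation of one interrupted insert.

The plan is ready. Merge each pair of contigs through its PCR sequence, annotate the result as one insert, and assign its taxonomy as usual.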